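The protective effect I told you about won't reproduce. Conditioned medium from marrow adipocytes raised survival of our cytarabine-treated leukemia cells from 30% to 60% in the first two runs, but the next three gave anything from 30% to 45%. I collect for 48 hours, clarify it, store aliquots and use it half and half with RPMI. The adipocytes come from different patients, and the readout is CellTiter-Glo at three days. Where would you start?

I'd start with differences between adipocyte preparations, since patients vary in both differentiation and secretion. First, though, check whether the two good runs used the youngest aliquots or a different serum lot.

The quickest test is one plate comparing all remaining batches, including the successful ones, using the same leukemia culture and freshly diluted cytarabine. Add fresh conditioned medium if you can. Give every medium its own no-drug wells, and use adipocyte medium incubated without cells for 48 hours, mixed half and half with RPMI, as the control.

If the good batches still work and the others don't, it's the preparations. Record lipid-positive fraction and cell number, standardize passage, differentiation day and volume per cell, and wash out induction medium before collecting. Leftover dexamethasone can itself change leukemia survival.

If the formerly good batches now fail but fresh medium works, suspect storage. Use single-use aliquots at minus 80°C, keep clarification identical and mix well after thawing, because lipids separate.

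If everything fails, look at the leukemia cells and drug. Cytarabine acts in S phase, so density and growth rate strongly affect killing. Thaw an early vial, test for mycoplasma, seed from log-phase cultures and hold the serum lot constant. If your control has stayed at 30% throughout, this is less likely. A six to eight point dose curve will still measure protection more reliably than one concentration.

Also confirm the effect with Annexin V and absolute live-cell counts. CellTiter-Glo measures ATP, which adipocyte medium can alter without changing survival, and spent medium can slow growth enough to look protective. The no-drug wells will help reveal both.

For mechanism work, make a large pool from several donors and test it once before committing. For the biological claim, keep patients separate and report all of them, including the weak ones. The true effect may be smaller than your first two runs suggested, or limited to some patients.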